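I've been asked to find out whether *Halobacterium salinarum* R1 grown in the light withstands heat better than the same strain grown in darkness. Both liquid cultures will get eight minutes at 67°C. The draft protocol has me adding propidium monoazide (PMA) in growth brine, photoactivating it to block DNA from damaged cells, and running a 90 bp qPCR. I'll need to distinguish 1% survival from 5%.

That draft would inflate both numbers, because PMA suppresses heat-killed R1 only weakly in brine. Salt interferes, yet simply dropping to 2 M NaCl won't rescue it. I need EDTA and a longer product as well.

I'll use 2 M NaCl with 25 mM KCl and 15% sucrose, allow 10 minutes in 5 mM EDTA, then photoactivate 50 µM PMA and amplify a 579 bp 16S fragment. Controls come first, each with and without dye. When killed cells shift at least ten cycles and live cells hardly move, I'll compare the cultures.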